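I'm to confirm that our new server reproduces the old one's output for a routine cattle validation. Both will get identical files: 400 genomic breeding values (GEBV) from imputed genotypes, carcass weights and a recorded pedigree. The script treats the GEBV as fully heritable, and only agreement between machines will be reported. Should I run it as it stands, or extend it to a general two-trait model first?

The obvious worry is that 400 animals give a noisy correlation, but identical files carry identical sampling error.

What catches my eye is the preset heritability, since a mistaken constraint pushes other estimates off course. Scattering fits of oil-water mixtures can exaggerate interfacial area, probably by leaving out a surfactant layer. Here, imputation noise forced into the genetic variance could well make the accuracy too low.

To mislead me, though, that bias would have to differ between the runs, or I'd have to interpret the accuracy itself. The data and constraint are the same, and I'm asking only whether the outputs match. I'll run the script unchanged on both machines and compare likelihoods and estimates within convergence tolerance.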